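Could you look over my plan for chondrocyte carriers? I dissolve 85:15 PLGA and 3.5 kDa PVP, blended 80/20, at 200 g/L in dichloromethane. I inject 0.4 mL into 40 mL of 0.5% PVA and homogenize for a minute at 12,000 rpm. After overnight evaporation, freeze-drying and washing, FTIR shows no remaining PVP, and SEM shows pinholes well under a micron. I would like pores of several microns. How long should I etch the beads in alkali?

Going straight to etching would probably leave you with mostly submicron pores and the mistaken impression that the blend is unsuitable. Your oil-to-water ratio is only 1% v/v. That keeps dichloromethane at or below its estimated saturation of 1–1.5%, but micron-scale pores form somewhat higher, around 2–2.5%. Etching does not reliably make up the difference.

First, remake the beads with 0.8 mL of solution in your 40 mL bath. Measure it carefully, because by 1.2 mL you should expect the pores to shrink again or disappear.

Alongside that batch, run 0.6, 1.0 and 1.2 mL with everything else fixed, and image several beads from each. The window has only narrow experimental support, so this tells you where it falls in your vessel.

Once 2% is confirmed, keep it and change the blend to 70/30 PLGA/PVP to reach several microns.

Only then etch, if you still need to. Use 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, followed by fiftyfold dilution in water. Five minutes can destroy the cores.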